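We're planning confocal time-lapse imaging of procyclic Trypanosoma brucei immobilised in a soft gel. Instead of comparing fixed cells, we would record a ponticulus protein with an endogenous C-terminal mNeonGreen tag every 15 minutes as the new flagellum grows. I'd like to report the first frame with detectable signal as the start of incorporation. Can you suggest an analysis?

Your movies will time the arrival of the fusion, and that can differ from the schedule of the native protein. In these cells, two ponticulus subunits are concentrated in the old flagellum with mNeonGreen at the N terminus, whereas C-terminal tagging upsets this distribution. Filming the same construct more often cannot correct that.

Record a second line with an N-terminal tag and its own 3′ UTR. Stay with mNeonGreen, since a slow fluorophore such as original mScarlet can postpone detection in both lines alike. Match the illumination and keep bleaching low.

In each frame, trace both flagella, subtract background and calculate intensity per unit length. Plot the new-to-old ratio against the length of the new, posterior flagellum. This depends less on overall brightness than the first detectable frame does.

Two curves near one support entry during growth, and two low curves support late addition. If they diverge, either construct may be at fault, so date the appearance of ponticuli by electron microscopy of untagged cells before reporting an onset.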